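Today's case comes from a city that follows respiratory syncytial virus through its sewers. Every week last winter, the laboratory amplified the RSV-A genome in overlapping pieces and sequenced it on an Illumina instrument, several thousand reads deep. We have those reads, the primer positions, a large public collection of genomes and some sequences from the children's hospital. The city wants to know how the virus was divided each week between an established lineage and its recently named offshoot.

Your first instinct will be to give each lineage one mutation barcode and solve for the mixture, as Freyja does, but that assumes circulating genomes resemble their lineage's root. They carry extra mutations, sometimes their neighbor's, so the fit credits the wrong lineage. Deeper sequencing and bootstrapping reuse the same references and reproduce the error.

So fit individual genomes, called haplotypes, and attach lineage names last. Give WEPP your reads, primers, reference and a full, labeled mutation-annotated RSV-A tree covering that winter, ancestors included. It places reads where they mismatch least, picks well-supported nodes and adds their neighbors. It then finds the proportions that minimize depth-weighted absolute error in allele frequencies. Haplotypes below 0.5% are merged into their nearest candidate, and the search repeats around the survivors. Only now do you total each lineage, keeping the offshoot out of its parent's count.

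If your reads cannot distinguish haplotypes on opposite sides of that boundary, report one combined figure. A sparse RSV tree may limit the benefit, so try simulated mixtures of real genomes first.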